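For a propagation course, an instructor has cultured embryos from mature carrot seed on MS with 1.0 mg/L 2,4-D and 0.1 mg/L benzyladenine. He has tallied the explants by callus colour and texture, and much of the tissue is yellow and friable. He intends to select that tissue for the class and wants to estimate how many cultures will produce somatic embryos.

An explant succeeds only if it forms callus that survives and then makes embryos, so expected successes equal explants × induction rate × survival rate × conversion rate. With mature Catalpa bungei embryos, 2,4-D plus little cytokinin gives brown callus whose survival approaches zero, which justifies benzyladenine-rich medium and selecting green tissue.

Here the plant is carrot, in which 2,4-D reliably induces viable embryogenic callus. The usual route therefore holds. He should subculture the yellow, friable tissue, move a sample to hormone-free MS, and put the observed rates into the product.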